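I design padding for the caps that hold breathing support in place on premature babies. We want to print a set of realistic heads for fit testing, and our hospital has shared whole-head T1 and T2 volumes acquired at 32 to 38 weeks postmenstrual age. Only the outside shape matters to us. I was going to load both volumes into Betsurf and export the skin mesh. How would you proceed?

Leave out the T2. At these ages it can substantially worsen Betsurf's skin surface, and even T1-only Betsurf can leave large false bumps or dents. Instead, threshold the T1 at the intensity maximising w0 × w1 × (m0 − m1)², with w the voxel fraction and m the mean intensity of each class. Fill the head in all three planes and mesh its boundary. Support for this choice is limited, so before printing, compare it and T1-only Betsurf against some hand tracings. When averages are close, keep whichever has the smaller worst errors.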